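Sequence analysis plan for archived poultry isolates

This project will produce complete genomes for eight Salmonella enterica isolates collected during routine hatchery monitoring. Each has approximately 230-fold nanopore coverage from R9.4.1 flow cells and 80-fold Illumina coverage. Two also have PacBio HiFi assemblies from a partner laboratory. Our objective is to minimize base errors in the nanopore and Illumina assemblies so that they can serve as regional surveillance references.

Every genome will receive long-read polishing followed by short-read polishing, however accurate its draft appears.

**Assembly.** Each isolate will be assembled with Unicycler in hybrid mode. Illumina depth will be checked along the genome, because poorly covered stretches may retain errors introduced during polishing.

**Long-read stage.** Medaka will be applied once using the basecaller's corresponding model. Racon offers little before medaka and must not come after it. We anticipate that a draft with tens of errors will now contain a couple of thousand. This rise is no reason to drop the stage, and these files will be marked as unfinished.

**Short-read stage.** NextPolish will be run for four successive rounds. It should remove medaka's errors, which are chiefly homopolymer indels, while keeping its repairs. We expect final counts in single digits. Going directly to NextPolish would probably leave dozens, most plausibly because short reads cannot distinguish repeat copies. Our fallback is four rounds of POLCA. Neither Pilon nor ntEdit cleans up well enough for this role.

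**Evaluation.** All isolates will also be finished without medaka, and only end products will determine the choice of pipeline. The two HiFi references will be masked at sites with depth below 40, mapping quality below 40, or a second allele at least 40% as common as the first. After MUMmer alignment, separate substitution and indel counts will be multiplied by the ratio of assembly length to aligned length. For the other six isolates, discrepancies will be reviewed against nanopore and Illumina alignments, concentrating on repeats and homopolymers.

**Interpretation.** Support for this order is narrow, and rankings may shift with the dataset or software version. Pipelines within a few errors will be considered equivalent. Analyses that ignore indels will gain less, and for these we will consider Polypolish or POLCA as the finisher.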